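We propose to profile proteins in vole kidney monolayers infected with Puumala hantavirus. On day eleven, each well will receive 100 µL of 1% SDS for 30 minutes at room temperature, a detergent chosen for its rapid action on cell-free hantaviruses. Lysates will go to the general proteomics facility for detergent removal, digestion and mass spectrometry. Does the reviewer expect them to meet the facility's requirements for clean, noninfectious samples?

Most reviewers would object that SDS spoils mass spectra, but your removal step answers that.

My concern is that evidence from an isolated agent is being applied to one surrounded by its host's material. Artificial test conditions often exaggerate how easily an organism is overcome, because they remove protection or alter development. Wheat that resists the fungal disease bunt outdoors, for instance, can fail after artificial chilling and greenhouse growth, probably in part because prolonged cold weakens its resistance.

Here the artificial condition is the cell-free suspension, and trusting it could send infectious tubes to unprotected staff. Tula, Andes and Hantaan viruses in Vero E6 monolayers all survive 30 minutes in unheated 1% SDS. For your virus and cells, I suspect the same, but only testing can settle it.

Please choose neither by denaturing power nor by cell-free performance. Try 0.5% NP-40 for 30 minutes, which is gentler yet leaves no detectable virus in those Vero cultures. Validate the complete buffer on your most crowded infected wells. Remove detergent by two rounds of dilution and 100-kDa ultrafiltration, culture on fresh cells for at least 7–9 days, and test by immunostained plaque assay. Include saline-treated infected cells and a virus spike in processed uninfected lysate. Seek release approval only if both controls grow and every treated replicate is negative.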